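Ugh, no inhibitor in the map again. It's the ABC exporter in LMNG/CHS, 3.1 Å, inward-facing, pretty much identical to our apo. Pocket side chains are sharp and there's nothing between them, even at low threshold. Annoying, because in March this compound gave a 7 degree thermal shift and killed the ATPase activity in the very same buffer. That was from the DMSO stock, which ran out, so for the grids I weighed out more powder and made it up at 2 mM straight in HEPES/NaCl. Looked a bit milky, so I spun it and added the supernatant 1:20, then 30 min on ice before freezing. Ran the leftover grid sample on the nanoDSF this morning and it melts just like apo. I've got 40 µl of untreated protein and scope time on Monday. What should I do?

Your inhibitor most likely ended up in the pellet when you spun the milky stock. It worked from DMSO, and both the empty pocket and the apo-like melt suggest the protein saw very little this time. Remake it in DMSO and confirm the shift before freezing.

- Dissolve the powder in dry DMSO at the March concentration, or 10 to 20 mM, and check that it is completely clear.
- Match March's final concentration and incubation if you have the notes. Otherwise, try 100 µM with 1% DMSO for 30 to 60 minutes, keeping a severalfold excess over protein. Add the stock straight to the protein and mix immediately, since the micelles help keep it dissolved. If the volume is too small to pipette, make a fresh intermediate in LMNG/CHS buffer.
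- Spend about 5 µl of protein on nanoDSF, diluted to roughly 0.2 mg/ml, comparing inhibitor with a matched DMSO control. If any old grid sample remains, spike that first, as it costs you no fresh protein.
- If the 7 degree shift returns, use about 25 µl for six to eight grids at your previous settings and keep the rest in reserve. Keep DMSO at or below about 1 to 2% to preserve contrast, and screen before Monday if you can.

If the shift doesn't return, suspect the powder first and this protein prep second. Check the lot against March's and get LC-MS on the new stock. An ATPase assay with and without compound will help: normal activity without inhibition points to the compound, while poor basal activity points to the protein. Without evidence of binding, I'd swap Monday's slot and save the sample.

Only if you get a shifted sample and another empty pocket would I spend time on focused classification and searching for a different site, working in C1. Keep the current dataset, as it gives you an effectively apo control for judging new density.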